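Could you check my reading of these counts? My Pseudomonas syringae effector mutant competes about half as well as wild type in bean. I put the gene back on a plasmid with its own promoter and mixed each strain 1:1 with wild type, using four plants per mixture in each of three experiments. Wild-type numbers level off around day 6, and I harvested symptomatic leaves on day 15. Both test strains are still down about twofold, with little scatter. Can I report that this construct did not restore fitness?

Counts like these reflect the growth and survival of two strains sharing a leaf from inoculation to harvest. Plasmid rescue can appear much later than the defect, so a negative result can mislead when leaves are taken during rapid growth or just as numbers level off. Your harvest came about nine days into the plateau, so that concern does not apply. Go ahead with the usual analysis.

1. For each plant, divide the recovered test/wild-type ratio by the inoculum ratio to obtain the competitive index (CI).
2. Compare log CI between the complemented strain and the mutant, accounting for experiment, and compare each with zero.
3. If both remain below zero and the complemented strain does not significantly exceed the mutant, report no detectable rescue at day 15, with confidence intervals.

That conclusion concerns this construct and does not rule out a role for the gene. To investigate, check plasmid retention and an empty-vector control, then compete wild type carrying the construct against plain wild type in leaves and rich medium. Single-copy chromosomal complementation is a reasonable next test.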